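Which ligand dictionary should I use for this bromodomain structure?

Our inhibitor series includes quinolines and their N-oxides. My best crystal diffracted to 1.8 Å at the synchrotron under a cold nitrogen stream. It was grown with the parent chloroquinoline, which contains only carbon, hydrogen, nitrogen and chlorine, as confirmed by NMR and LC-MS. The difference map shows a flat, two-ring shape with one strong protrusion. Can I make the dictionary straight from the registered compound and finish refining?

Best answer: Yes, generate the restraints from the registered compound and keep its connectivity fixed.

The time to hesitate in a series like yours is when the crystal contains a quinoline N-oxide. Its oxygen can move from nitrogen to a ring carbon, apparently during X-ray exposure, so even a pure stock can yield a structure of a different isomer. The evidence for that is limited, but it justifies locating the oxygen in omit density for those compounds. Your crystal received the parent chloroquinoline, which has no oxygen to move. There is no reason to build a quinolone alternative or split your frames to look for one.

Fit the ligand into the difference map calculated before it was added, with no waters in the pocket. Use the fused outline and the chlorine protrusion to orient the ring, and make sure a flipped pose does not fit better. Refine, then inspect the residual peaks, B-factors and contacts as you would for any ligand. If those are satisfactory, deposit it as the compound you added.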